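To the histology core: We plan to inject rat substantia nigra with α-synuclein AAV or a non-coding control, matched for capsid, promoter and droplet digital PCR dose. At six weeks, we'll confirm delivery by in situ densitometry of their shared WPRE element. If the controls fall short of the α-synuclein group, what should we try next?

Reply: A faulty titer would be the usual suspect, but droplet digital matching makes that unlikely.

Consider instead that cells must process your signal, and your groups give them different material to process. That alone can shift a reading. Leukaemia cells given a blocker of protein lipidation can look undifferentiated despite switching on differentiation genes, probably because their markers cannot reach the surface.

Your intermediary is RNA, which without an open reading frame probably stays nuclear or decays faster. Expect weak puncta from the control and filled cells from α-synuclein, even with neuron loss. A well-delivered control can look underdosed.

Don't raise its dose to match, since the gap can persist and you risk gliosis. Set a threshold that captures isolated puncta against uninjected tissue, then measure what fraction of the nigra lies within the labeled territory across serial sections. For quantitative evidence, assay vector DNA in extra rats before degeneration begins.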